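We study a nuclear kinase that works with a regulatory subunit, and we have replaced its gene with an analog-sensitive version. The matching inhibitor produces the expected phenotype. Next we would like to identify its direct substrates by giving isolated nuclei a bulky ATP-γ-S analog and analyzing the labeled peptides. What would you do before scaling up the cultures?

Your line has been tested only for inhibition, and endogenous kinase can pass that test while labeling too little to reveal its substrates. Express a tagged analog-sensitive copy in those same cells. Confirm increased abundance by immunoblot and subunit binding by co-immunoprecipitation. Experience with this remedy is limited, so blot alkylated samples for thiophosphate ester, with and without extra kinase, beside negative controls. Scale up if specific labeling clearly improves, and validate hits at normal kinase levels. Should the original line label strongly and recover known substrates, simply use that.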